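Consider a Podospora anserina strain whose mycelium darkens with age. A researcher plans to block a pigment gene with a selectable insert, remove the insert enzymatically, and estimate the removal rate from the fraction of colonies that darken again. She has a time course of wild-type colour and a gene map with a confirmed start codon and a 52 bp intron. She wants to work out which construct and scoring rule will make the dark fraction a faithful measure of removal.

Most people would put a loxP-flanked cassette in the intron, trust splicing to discard whatever remains, and count colonies as dark as wild type. To see why this can fail, follow how a colony gets counted.

It must first lose the cassette, and then make enough pigment by scoring day. If E is the fraction excised and P is the chance that an excisant passes the colour threshold, the dark fraction is E × P, assuming no wild-type contamination. It estimates E only when P approaches one.

P depends on the scar, which is 34 bp of loxP plus outer cloning sequence. The 52 bp intron therefore grows to at least 86 bp and gains inverted repeats near its splice signals. These may form a disruptive hairpin, although that mechanism is unproven. Even with the signals intact, pigment can come late and stay pale, lowering P while E is unchanged.

Just upstream of the coding sequence, the cassette still blocks expression, but the scar can have almost no effect. The procedure follows.

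1. Make the homology arms meet about 7 bp before the start codon, deleting nothing.
2. Flank a thymidine kinase and resistance fusion with directly repeated loxP sites. Write out the excised allele, minimising remnants and avoiding added start codons.
3. Purify a correctly targeted transformant and confirm that it is pale.
4. Treat protoplasts with Cre and select on fluorodeoxyuridine, with a no-Cre control for background. Try about 60 µg/L, adjusting for this species. After selection, E describes resistant colonies only.
5. Genotype with two flanking primers and one internal primer. True excisants give wild-type length plus the scar, and an accompanying cassette band suggests mixed nuclei.
6. Grow several excisants, wild type and the disrupted parent from equal inocula. Choose the scoring day and threshold from colour onset and intensity.

The placement rule rests on scant evidence, and other laboratories have had mixed outcomes, so use the last step to verify that P is high for your gene.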